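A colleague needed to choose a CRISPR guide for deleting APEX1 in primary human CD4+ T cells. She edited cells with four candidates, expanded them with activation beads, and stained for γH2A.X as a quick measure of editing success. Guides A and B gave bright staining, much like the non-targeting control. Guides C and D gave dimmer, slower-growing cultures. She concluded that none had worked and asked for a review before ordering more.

Keep C and D, because they may be the effective guides. The screen assumed that losing repair would brighten the stain. However, healthy dividing T cells are already strongly positive, since γH2A.X follows replication and repair signaling. In mouse T cells, Apex1 loss lowers that signal while abasic sites and apoptosis increase. Those sites leave the backbone unbroken until they are cut, and deficient cells also cycle less.

Choose the guide by sequencing the target and blotting for the protein. Then restain verified knockouts beside naive and activated controls, including a control cut at a harmless locus, once editing breaks have had time to resolve. Divide knockout intensity by activated control intensity for each donor, provisionally expecting less than one. Repeat at matched division number and DNA content. Measure lesions separately with an aldehyde-reactive probe, and death with annexin V and cleaved caspase-3.

The mouse evidence is slim and reports from other labs are mixed. Cultured human cells may behave differently, so let these checks establish the direction.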